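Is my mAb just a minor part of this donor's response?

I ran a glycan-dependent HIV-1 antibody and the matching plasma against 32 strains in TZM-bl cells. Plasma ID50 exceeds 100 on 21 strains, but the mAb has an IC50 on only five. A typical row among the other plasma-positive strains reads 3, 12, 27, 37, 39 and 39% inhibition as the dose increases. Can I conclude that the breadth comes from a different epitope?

That run of 37, 39, 39 is a plateau. Your antibody appears to saturate while blocking only part of the virus population, so no dose will deliver an IC50, even if it targets exactly what the plasma does.

Let the top float in y = T/[1 + (m/c)^h], where T is the top, m the midpoint, h the slope and c the dose. Score all 32 strains using IC20 = m × [20/(T − 20)]^(1/h), meaning an absolute 20%. Positives need T above 20 and a repeatable, dose-related crossing within your range.

The track record for this cutoff is short, so run irrelevant and weakly neutralizing antibodies on the same panel and doses. The former should never cross, and the latter shouldn't become broad. Lift the cutoff if noise demands it, never to improve the match.

Now compare positives with your 21, and run Spearman against ID50 with resistant strains tied as weakest. Good overlap and a strongly negative rho favor the same specificity. Confirm that mutants resisting your mAb also lose plasma sensitivity.

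Show the maxima and IC20, IC50 and IC80 breadth. Something stronger, perhaps a clonal relative, must still supply those plasma titers.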